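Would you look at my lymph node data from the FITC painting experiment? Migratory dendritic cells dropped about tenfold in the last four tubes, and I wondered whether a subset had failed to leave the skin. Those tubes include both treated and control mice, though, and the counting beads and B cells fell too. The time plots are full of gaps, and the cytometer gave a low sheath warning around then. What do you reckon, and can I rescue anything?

From your description, this is almost certainly a fluidics fault, probably air entering as the sheath ran low. Cells staying in the skin couldn't make the counting beads fall, and the drop follows run order across both groups. A partial clog is the runner-up. You may well be able to rescue those tubes.

1. Rerun any leftovers first, if they were fixed or are still fresh, and kept cold and dark. Refill the sheath, purge the filter, clean and prime, then check that QC beads run steadily. Filter and vortex the samples, and include an earlier good tube for comparison.

2. For the existing files, plot scatter and one channel from each laser against time, and keep only stretches with a steady rate and signal. Unstable pressure upsets laser timing, so cells can fall outside their gates. Apply the same rule to every tube, blind to treatment.

3. Recalculate counts within those stretches by dividing dendritic cell events by bead events and multiplying by the beads added, correcting for the fraction of node stained. If cells and beads were lost equally, the tenfold drop should disappear.

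4. Check the ratio of B cells to beads, and the positions of the populations, against earlier tubes from the same group. If both agree, the counts are probably usable. If only the bead ratio is off, report FITC-positive migratory cells as a percentage of live cells, remembering that this also depends on node size.

5. Count the events that remain. Ideally you want 1,000 beads and at least 100 dendritic cells, which gives about 10% counting error. Rare subsets may be beyond rescue.

If there are no stable stretches, exclude all four as an acquisition failure and replace those mice in the next experiment. Otherwise, show the analysis with and without them. Next time, fill the tank beforehand, keep a time plot open and hold back half of each sample.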